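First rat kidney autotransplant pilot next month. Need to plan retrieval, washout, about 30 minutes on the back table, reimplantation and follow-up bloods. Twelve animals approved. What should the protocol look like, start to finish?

I'd do a left orthotopic autotransplant with a cold preservation flush and right nephrectomy, so that creatinine reflects the graft. Use HTK or UW, because even over 30 minutes cold saline can injure a rat kidney more than warm clamping does, probably through cell swelling. That may not hold in every lab or in grafts, so compare it with HTK under identical surgery before ever substituting it. Rehearse on cadavers, then use four animals to settle the technique and eight on a fixed protocol.

- Prepare 280 to 350 g rats with baseline bloods, buprenorphine at 0.03 mg/kg and isoflurane at 1.5 to 2%. Hold rectal temperature at 37 °C.
- Through a midline incision, free the kidney and vessels, preserving the fat around the ureter. Give heparin at about 100 IU/kg, clamp near the aorta and cava, and divide, leaving sewable stumps. Mark the vessels first to prevent twisting.
- Immediately flush 2 to 3 mL at 4 °C through a blunt, bubble-free cannula, by gravity from about a meter, until the effluent clears. Store in the same solution on wet ice for 30 minutes.
- Join the artery end-to-end with about eight interrupted 10-0 sutures and the vein with a loose running suture. Aim for under 30 minutes, keeping the kidney in cold gauze. Release the vein first and expect even pinking within a minute or two.
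- Join the ureter with four 11-0 sutures or over a short stent. Remove the right kidney only once the graft looks good.
- Give 5 mL warm saline subcutaneously, soft food and 72 hours of analgesia, avoiding NSAIDs.
- Take about 150 µL of blood for creatinine and urea on days 1, 3, 5 and 7, then collect histology. Expect an early peak that is falling by day 3 to 5.

Record warm, cold and sewing times separately. Agree humane endpoints beforehand, including anuria, marked lethargy and 15 to 20% weight loss, and necropsy every failure for thrombosis, urine leak or obstruction.

Short vessels are the main difficulty. If they defeat you in rehearsal, ask to amend to syngeneic donors, which provide aortic and caval patches but double the animals per graft.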